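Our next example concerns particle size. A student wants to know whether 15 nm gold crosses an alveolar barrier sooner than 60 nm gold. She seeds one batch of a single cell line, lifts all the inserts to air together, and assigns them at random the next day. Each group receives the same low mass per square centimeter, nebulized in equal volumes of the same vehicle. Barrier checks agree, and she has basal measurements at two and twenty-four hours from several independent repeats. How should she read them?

She should divide the basal gold by the deposited gold and compare the two sizes directly at each time. That is the usual analysis, and here it is the right one.

You may remember that early differences can mislead us when we compare different cell lines. Left in air for a day, one line may accumulate several times as much surface liquid as another. Particles then begin at different concentrations and distances from the cells, and we need depth measurements before blaming the epithelium.

But look at where her inserts came from. They share one line, one batch and one time in air, and the nebulizer adds the same liquid to each. Random assignment leaves only chance variation in depth, which her replicates already capture. She has no need for a separate depth experiment.

She makes the routine checks on recovery, stray aerosol and passage through bare membranes, then reports the difference with its uncertainty. If the smaller particles arrive sooner, she can call that a size effect in this model at this dose.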